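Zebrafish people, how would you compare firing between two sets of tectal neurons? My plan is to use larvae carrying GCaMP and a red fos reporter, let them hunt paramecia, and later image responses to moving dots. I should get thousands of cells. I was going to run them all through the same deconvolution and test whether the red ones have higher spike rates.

A quick result of "no difference" could be wrong if red cells give less signal per spike, and thousands of cells would only make it look more convincing. Fos-marked neurons do have smaller ΔF/F peaks for matched spikes in dye-loaded mouse CA1 slices. For GCaMP in live fish, it is a possibility to test.

Patch red and non-red neighbours in several larvae while imaging with your normal temperature, optics and timing. Aim for 1, 3, 5, 7 and 9 spikes using 4-ms pulses at 50 Hz. Compare peak and area per recorded spike, and see what fraction your deconvolution finds at realistic noise.

If they agree within tight intervals, keep your settings for that protocol. If not, start by dividing the red/non-red ratio of area per second by the red/non-red ratio of area per spike, with uncertainty across larvae. That adjustment isn't validated and assumes roughly additive signals and a calibration that stays put.

If you can't calibrate or record spikes, report transient rate, amplitude, duration and integral, and call them fluorescence measurements.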